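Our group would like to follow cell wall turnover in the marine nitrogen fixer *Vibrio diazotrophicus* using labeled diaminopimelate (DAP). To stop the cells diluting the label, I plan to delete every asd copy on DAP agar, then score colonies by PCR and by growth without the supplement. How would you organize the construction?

The natural first move is deleting straight onto DAP, but in one *V. natriegens* strain, losing the last Asd yields no mutants that way. The evidence is slight, the cause is unknown, and your species may differ.

Try the final deletion simultaneously in an asd-complemented strain and an empty-vector strain receiving DAP, lysine, threonine and methionine. Complementing beforehand is the usual fallback, unproven here, but it restores DAP synthesis, so for you it serves as an editing control. Buy the label only if the fed strain gives PCR-verified, DAP-dependent mutants.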